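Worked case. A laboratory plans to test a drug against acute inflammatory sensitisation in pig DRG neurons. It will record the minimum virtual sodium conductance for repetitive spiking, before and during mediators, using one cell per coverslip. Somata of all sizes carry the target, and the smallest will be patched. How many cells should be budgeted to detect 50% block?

Carry-over of mediators is excluded by using a new coverslip each time. The budget, however, rests on an unstated control response. Subjects that start near their eventual level change little, and at equal scatter a quarter of the signal demands sixteen times the sample.

Where this assay has been characterised, small neurons are near their tipping point and shift by 10–30%, against 45–65% for medium–large ones. Pig neurons may behave likewise, so a conventional budget could miss a working drug.

The laboratory should therefore pilot both classes, setting its own size boundary. It should measure at each condition's rheobase and calculate Δ, the absolute fall, retaining thresholds of zero. For 80% power at the 5% level, each group needs 16 × (SD/(0.5Δ))² cells. With an SD of 0.09 nS/pF, a Δ of 0.18 would require 16 cells, and one of 0.045 would require 256. If the pilot confirms the ordering, budget for the larger neurons using their own Δ and SD.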